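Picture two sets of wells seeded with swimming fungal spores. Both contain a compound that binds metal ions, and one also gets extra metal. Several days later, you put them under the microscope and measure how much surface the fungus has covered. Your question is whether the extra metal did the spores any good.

Remember that a living spore that cannot grow takes up about as little room as a dead one. The metal could be saving spores without changing your measurement at all. So take that reading, swap both sets into plain medium in exactly the same way, keeping the spores, and read them again roughly four days later. Each time, subtract the area with chelator alone from the area with both compounds. A lead that appears only after the swap reveals protected survivors. We don't know how widespread this is, so test your own organism.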